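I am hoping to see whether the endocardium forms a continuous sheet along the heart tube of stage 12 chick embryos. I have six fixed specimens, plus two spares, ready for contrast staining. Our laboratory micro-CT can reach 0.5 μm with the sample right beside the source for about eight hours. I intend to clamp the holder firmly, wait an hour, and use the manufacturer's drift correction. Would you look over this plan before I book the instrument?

Your most useful addition is reflective Mylar around the holder. Radiant heat keeps arriving throughout those eight hours, however long you wait first, and it can smear or collapse the endocardium beyond anything drift correction can fix.

1. Take confocal images before staining if lumen size matters, as preparation may shrink it.

2. Place each stained embryo in just-melted cocoa butter in a roughly 4 mm plastic straw, and let it solidify.

3. Wind a few close-fitting Mylar layers over the embryo's position, tape them beyond the field of view, and test a complete rotation.

4. Equilibrate, then repeat one projection after several minutes. If it has moved, add film or back away from the source.

5. Scan at 0.5 μm and start with intensity-based segmentation. Expect a smooth background even though the butter is crystalline.

6. Verify the layer, and any apparent gaps, by histology.

Support for the film is limited, and the best layer count is unknown. Check it by scanning one spare shielded and afterwards unshielded.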